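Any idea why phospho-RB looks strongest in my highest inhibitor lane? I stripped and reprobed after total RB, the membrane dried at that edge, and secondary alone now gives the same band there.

That band is most likely leftover total RB antibody. Drying can fix antibody onto the membrane so that it survives stripping, and your secondary then detects it at the same size as phospho-RB. Getting the band with secondary alone shows that it doesn't need the phospho antibody, so it isn't evidence that the inhibitor raised phosphorylation. The dried patch could also be binding secondary nonspecifically, but that usually gives a blotch instead of a sharp band.

I'd rerun the same lysates, since harsher stripping removes protein unevenly and still won't give you numbers you can trust. Load 20 to 30 µg per lane on duplicate 7.5 or 8% gels, and probe one for phospho-RB and the other for total RB, each with its own loading control or total protein stain. Block the phospho blot in 5% BSA in TBST, and put the highest dose away from the edge. If you have a fluorescence imager, rabbit phospho-RB and mouse total RB antibodies with cross-adsorbed secondaries let you do both on one membrane.

If sample is scarce and you must strip, probe for phospho-RB first, keep the membrane submerged throughout, and reblock and check with secondary alone before adding the next primary. Don't quantify the present blot, even without that lane, because weaker carryover could affect the others.

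Your original total RB image may already offer a clue. If the inhibitor worked, RB should shift towards the faster, hypophosphorylated form at the higher doses, and total RB often falls somewhat too. Only if the phospho signal rises again on a fresh membrane would I remake the dilutions and repeat the treatment.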